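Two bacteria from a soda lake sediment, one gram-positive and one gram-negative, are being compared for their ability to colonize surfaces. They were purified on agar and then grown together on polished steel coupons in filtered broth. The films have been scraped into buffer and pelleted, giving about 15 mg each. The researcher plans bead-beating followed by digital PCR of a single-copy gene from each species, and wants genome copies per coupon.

A count made after hastily applying a sediment cleanup would run low, because the slow spin would discard clumps of the biofilm itself.

Let a pellet hold G genome copies. Direct extraction yields GEp, where E is ordinary extraction efficiency and p is the fraction of yield remaining when matrix particles are present. Separating cells first yields GEs, where s is the fraction of cells retained. Separation wins only if s > p.

With real sediment, p can be tiny even at normal kit loads, outweighing the benefit of including attached cells. With soil, compost or sludge, returning solids often helps. Reports are mixed, so anyone extracting those materials should compare both routes using whole-cell spikes.

These films grew from purified isolates in filtered broth, so they contain no sediment and p = 1. Since s cannot exceed 1, separation offers no gain.

Bead-beat the entire pellet as planned. Recovered copies per coupon equal copies per µL of eluate × elution volume. Check inhibition by dilution, and estimate E for each species with counted cells.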